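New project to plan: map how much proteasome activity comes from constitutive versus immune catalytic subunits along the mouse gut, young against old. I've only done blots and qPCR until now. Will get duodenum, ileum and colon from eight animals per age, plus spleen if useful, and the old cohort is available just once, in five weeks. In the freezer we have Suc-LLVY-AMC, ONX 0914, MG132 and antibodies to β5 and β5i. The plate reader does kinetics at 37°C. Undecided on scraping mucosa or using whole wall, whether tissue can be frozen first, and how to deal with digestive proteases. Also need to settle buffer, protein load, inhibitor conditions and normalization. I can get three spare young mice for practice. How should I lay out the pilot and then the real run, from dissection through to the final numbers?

I would use snap-frozen mucosal scrapes, so you can collect everything first and assay in balanced batches. Whole wall is easier but adds muscle. Order epoxomicin now, because MG132 also inhibits calpains and cathepsins, plus Ac-ANW-AMC and Ac-WLA-AMC to cross-check β5i and β5.

Use one spare mouse to practise and compare fresh with frozen, one to titrate, and one to rehearse everything. Trim off pancreas, flush thoroughly with cold PBS and scrape on ice. Homogenize in 50 mM Tris pH 7.5, 5 mM MgCl2, 2 mM ATP, 1 mM DTT and 10% glycerol, spin at 16,000 g for 15 minutes, and measure protein by Bradford.

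Check linearity over 2 to 20 µg. Titrate ONX 0914 from 10 nM to 3 µM in every region, with spleen as your positive control, preincubating for 30 minutes at 37°C. Choose the highest dose that spares WLA cleavage, and check that it eliminates ANW cleavage in each region. Gut can contain β1-β2-β5i intermediate proteasomes, which may need more inhibitor than spleen immunoproteasome and would otherwise be counted as β5. This is uncertain in mouse, so let the gut curves decide. Add 100 µM substrate and read for an hour at 360/460. If over about 20% survives 1 µM epoxomicin, wash more and test soybean trypsin inhibitor, falling back on native gel assays.

For the real run, alternate ages at the same time of day and freeze duplicate samples. Run vehicle, ONX 0914 and epoxomicin in triplicate, with AMC standards and a pooled reference. Vehicle minus ONX gives a lower bound for β5i, and ONX minus epoxomicin estimates β5 plus any unblocked β5i. Report pmol/min/mg and percentages, confirm with blots, and analyse age by region with mouse as a random effect.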